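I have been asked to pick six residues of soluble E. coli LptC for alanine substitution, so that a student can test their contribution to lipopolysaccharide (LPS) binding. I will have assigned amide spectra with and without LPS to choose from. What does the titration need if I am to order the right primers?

My shortlist depends on seeing shifts, and rough LPS can show no binding even with detergent. Purified smooth LPS gives LptC small, mappable shifts at 0.8 mg/mL, though the reason for the contrast is unresolved.

I'll add 0.1 mg/mL of smooth LPS first and calculate intensity ratios against the LPS-free spectrum before each increase. Certain sugar- or membrane-binding proteins lose a whole domain's signals, and lower doses may not restore shifts. That outcome couldn't single out six residues. Provided my peaks stay strong, I'll step up to 0.8 mg/mL and choose substitutions from clustered shifts.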